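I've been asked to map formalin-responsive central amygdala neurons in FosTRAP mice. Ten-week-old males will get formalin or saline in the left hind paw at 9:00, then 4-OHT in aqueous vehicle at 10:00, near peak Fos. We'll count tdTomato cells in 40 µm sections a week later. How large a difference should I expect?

My only baseline is an animal that has had something done to it. When a control procedure moves the readout the same way as the treatment, the gap understates the effect. Pharmacologists meet this when they inject rats with vancomycin to spare the gut bacteria: bacterial metabolites fall anyway, possibly because the drug arrives in bile.

Here, restraint and puncture excite the central amygdala. The CreER they induce lingers, so 4-OHT at 10:00 should mark those cells permanently in both groups. I expect a modest ratio, which I could mistake for weak recruitment by formalin.

I should choose the delay for contrast over saline. Saline labeling is still raised at two hours but near baseline at five, while formalin labeling persists. That evidence is preliminary, and one hour is an extrapolation. I'll plan on 50 mg/kg at 14:00, first piloting both injections at two and five hours beside mice given only 4-OHT. I'll keep the delay where saline approaches those mice and formalin stays high.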